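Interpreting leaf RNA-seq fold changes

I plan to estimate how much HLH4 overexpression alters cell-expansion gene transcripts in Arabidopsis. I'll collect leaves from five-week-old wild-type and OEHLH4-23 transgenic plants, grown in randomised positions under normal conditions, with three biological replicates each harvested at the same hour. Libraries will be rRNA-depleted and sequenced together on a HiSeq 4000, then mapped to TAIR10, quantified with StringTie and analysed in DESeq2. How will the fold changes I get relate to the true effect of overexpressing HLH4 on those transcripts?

If these fold changes proved wrong despite tight replicates and good libraries, the likeliest cause would be something shared by every transgenic plant. All three replicates come from one line, so a disrupted gene or background mutation would reproduce just as well as an HLH4 effect. To change your overall answer, though, that lesion would have to affect leaf growth or regulate many expansion genes itself. Most insertions do neither, so this is a modest reservation that matters mainly for surprising individual genes.

The leaves could also differ in development. If HLH4 restricts expansion, five-week-old transgenic leaves may be smaller or at a different stage, and expansion transcripts vary strongly with leaf maturity. Comparing young leaves from one genotype with mature leaves from the other could distort the result considerably, but sampling equivalent leaf positions largely avoids that. Remaining differences caused by HLH4 are part of the effect you are estimating, although they won't distinguish direct targets from downstream responses.

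Finally, DESeq2 normalisation would hide a uniform change in RNA per cell. That would matter for absolute copy numbers, but there is little reason to expect one regulator to move most of the transcriptome in the same direction, and a shift in the expansion genes won't appreciably disturb the size factors.

Your fold changes should therefore track the true effects on relative transcript abundance in both direction and approximate size, with no substantial systematic inflation or compression expected. Give DESeq2 counts derived from StringTie, through tximport or prepDE, rather than FPKM or TPM. Well-expressed genes will be estimated best, while shrunken estimates for low-count genes will be conservative. Describe the results as the combined direct and indirect effects in five-week-old leaves at this line's expression level. Checking key genes in a second line would support generalising beyond OEHLH4-23.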